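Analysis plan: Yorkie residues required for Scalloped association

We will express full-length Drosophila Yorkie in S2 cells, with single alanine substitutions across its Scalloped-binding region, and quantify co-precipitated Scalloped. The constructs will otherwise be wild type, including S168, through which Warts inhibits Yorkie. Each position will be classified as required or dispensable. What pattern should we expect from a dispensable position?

We will first retest every nonbinding mutant with S168A added, because a dispensable position might also give a blank lane. In human GEF-H1 overexpressed in HEK293T cells, S399A abolishes detectable IKKε binding at least partly by raising inhibitory phosphorylation. For Yorkie, this is a risk to check. Wild type, both singles and the double will be precipitated together, with Scalloped and phospho-S168 normalized to recovered Yorkie. We will compare singles with wild type and doubles with S168A. Any position showing even partial rescue will be classified as nonessential, though possibly contributing.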